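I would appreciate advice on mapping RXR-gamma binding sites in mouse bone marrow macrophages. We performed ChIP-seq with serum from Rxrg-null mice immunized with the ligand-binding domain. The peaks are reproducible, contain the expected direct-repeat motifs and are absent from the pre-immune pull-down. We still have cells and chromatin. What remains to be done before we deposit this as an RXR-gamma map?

First find out whether your macrophages contain appreciable RXR-gamma. They express RXR-alpha, which binds the same motifs, and your mice could have made antibodies recognizing alpha despite expressing it. With little gamma present, alpha could generate every peak, and the pre-immune control would still be blank.

Blot these macrophages beside skeletal muscle for all three RXRs, using purified standards to compare amounts. Then repeat the ChIP in wild-type, gamma-null and alpha-depleted macrophages. Enrichment persisting without gamma is not gamma. If gamma is undetectable, map it in cells that express it.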